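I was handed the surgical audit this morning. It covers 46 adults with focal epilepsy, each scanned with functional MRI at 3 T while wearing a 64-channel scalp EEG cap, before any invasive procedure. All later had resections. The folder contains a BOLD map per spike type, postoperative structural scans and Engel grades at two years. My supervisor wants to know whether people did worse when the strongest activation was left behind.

The decision that matters most is how to group the maps, and here I can use the ordinary split into concordant and discordant.

I would hesitate if electrodes had been inside the head during scanning. Implanted contacts suppress signal within about 1.75 cm at 3 T, which may make the true focus look like a secondary cluster. A spared maximum with a weaker cluster removed then has to be called indeterminate. But these people wore a scalp cap, and nothing had been implanted. That cause of misranking is absent, so setting intermediate maps aside would waste data.

I will start with positive responses at z > 3.1 and cluster P < 0.01. Taking z1 and z2 as the peaks of the top two clusters, I will keep maps with 0.0813·z1 + 0.6135·(z1 − z2) > 1, and mark them as high confidence if 0.025·z1 + 0.080·(z1 − z2) > 0.302.

Next I will coregister the cavities. My concordant group will contain maps whose main peak was removed, together with those whose peak is within 2 cm and whose main cluster overlaps the cavity. My discordant group will contain maps whose main cluster was spared, whether or not a lesser one was taken out.

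Then I will run Fisher's exact test against Engel I–II versus III–IV and give predictive values with confidence intervals. I will read a confident but spared maximum as pointing towards poor outcome, without treating its removal as a guarantee.

Finally, I will repeat the grouping at other thresholds, since cluster extent will shift, and look through all of each patient's confident maps for an unresected second focus. I must also state that some patients contribute several maps.

Pooling has worked for scalp recordings, but findings in this field vary between labs, so I will check that our own table supports the reading.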